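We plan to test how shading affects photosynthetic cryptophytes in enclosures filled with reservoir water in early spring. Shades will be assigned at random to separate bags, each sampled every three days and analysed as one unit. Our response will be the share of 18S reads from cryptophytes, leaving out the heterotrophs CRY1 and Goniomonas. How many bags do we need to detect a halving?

Reviewers usually ask about pseudoreplication, but you already treat each randomised bag as the unit.

Before calculating power, consider that one classification rule defines your response, in a natural mixture where its selectivity is untested. Whatever else passes such a rule adds a background, which flattens real contrasts most when the target is scarce. Ocean microbiologists face this when they count a metabolic pathway by one gene: fragments of other genes probably match it, inflating the count most where the pathway is rare.

Your background would be colourless cryptophytes, which need no light and can abound before the bloom. If they supplied half your retained reads and held steady, a halving of phototrophs would look like a fall of roughly a quarter. You might conclude that the algae tolerate shade, and extra bags would not remove the bias.

Leaving out CRY1 and Goniomonas doesn't give you a photosynthetic response, because other aplastidic cells appear to be classed with photosynthetic genera. How widely this happens is unknown, so make plastid-bearing cells per millilitre your endpoint. At each sampling, fix water with Lugol, formaldehyde and thiosulfate, filter at 0.8 µm within a day, and freeze. Run CARD-FISH with a general cryptophyte probe and score chloroplast autofluorescence, checking that known phototrophs retain it. Do this on a few pilot bags, and calculate your replication from the between-bag variance of those counts.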